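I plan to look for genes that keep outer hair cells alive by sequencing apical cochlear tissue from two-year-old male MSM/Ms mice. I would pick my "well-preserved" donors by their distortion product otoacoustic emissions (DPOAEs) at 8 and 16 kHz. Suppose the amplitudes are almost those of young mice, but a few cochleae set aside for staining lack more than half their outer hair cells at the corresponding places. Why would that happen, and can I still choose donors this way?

That mismatch does occur in these mice, and its cause is unknown. Survivors with normal stereocilia may sustain the emission, or better-preserved cells nearer the base may supply it. Either way, a DPOAE sums activity along the cochlea and cannot establish local survival, so your "well-preserved" donors could be badly depleted.

Believe the counts. Fix each donor's other cochlea, count outer hair cells over 100 μm at each relevant place, and calculate 100 × count / the same-place mean in 2-month-old MSM/Ms mice. Check in spare animals that left and right ears agree, then choose donors by counts.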